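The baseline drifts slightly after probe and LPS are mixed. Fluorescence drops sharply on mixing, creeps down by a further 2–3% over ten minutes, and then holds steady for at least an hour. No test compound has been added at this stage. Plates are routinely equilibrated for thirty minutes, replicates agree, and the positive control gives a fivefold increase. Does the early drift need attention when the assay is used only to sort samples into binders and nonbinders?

No, the drift needs no attention. The sharp drop is the expected quenching as the probe binds LPS, and the slow remainder is consistent with the mixture settling to binding and thermal equilibrium. It ends twenty minutes before your equilibration does, and a 2–3% change would be negligible against a fivefold response anyway.

Keep the protocol as it is, and use these routine steps to make the calls:

1. Compare samples with probe and LPS wells containing the same amount of vehicle, read at the same time. This cancels any small shared drift.
2. Express each result as a percentage of the increase given by the positive control, and choose the cutoff beforehand. Around 20% is a reasonable starting point, provided it is more than three standard deviations above the vehicle baseline.
3. Retest borderline samples at two or three concentrations. Check hits and any colored samples in buffer alone and with probe but no LPS, since intrinsic fluorescence or quenching is much more likely to cause a wrong call than this drift.

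You would only need to revisit the equilibration time if the baseline were still moving when you added samples, for example with a new LPS lot. The stable hour gives you a comfortable window for dosing and reading.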